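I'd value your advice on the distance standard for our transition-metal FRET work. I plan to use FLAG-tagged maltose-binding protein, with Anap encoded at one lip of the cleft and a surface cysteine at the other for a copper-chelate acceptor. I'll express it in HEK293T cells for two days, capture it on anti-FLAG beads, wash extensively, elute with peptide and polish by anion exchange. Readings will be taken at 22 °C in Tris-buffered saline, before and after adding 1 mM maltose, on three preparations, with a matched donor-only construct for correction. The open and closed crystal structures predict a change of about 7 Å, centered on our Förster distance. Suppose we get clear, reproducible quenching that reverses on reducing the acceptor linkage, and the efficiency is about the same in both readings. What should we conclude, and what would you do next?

Reversible quenching would show that the acceptor is attached and within range of Anap, but equal efficiencies would not yet show that the method misses a 7 Å movement. That requires the protein to have been open in the first reading and closed in the second, which nothing in the plan establishes.

Several explanations fit poorly. A change centered on the Förster distance falls where sensitivity is greatest. Incomplete labeling would shrink the response, but should not erase it when quenching is clear. The donor-only construct accounts for direct effects of maltose on Anap, and 1 mM is far above the micromolar dissociation constant. Probe orientations could offset the backbone movement, although almost exact cancellation would be somewhat unlucky.

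The risk I take more seriously is that the protein is already closed. HEK293T cells contain glycogen, whose breakdown products can bind MBP during expression or lysis. Extensive washing and anion exchange should remove maltose itself, so I am far from certain, but longer, multivalent glucans could persist through rebinding. All three preparations would share that history. Alternatively, the substitutions or label could prevent binding or closure. Your absolute efficiency offers a clue, since a value near the closed prediction would favor occupancy, while one near the open prediction would favor a binding defect. Incomplete labeling could, however, make a closed protein look open.

I would treat the standard as unvalidated and test its starting state before moving either probe. Unfold part of an existing preparation in guanidine, exchange it thoroughly while denatured, refold, label and repeat the readings beside untreated material. Lower initial efficiency and a restored maltose response would point to carried-over ligand. If it stays flat, check the labeled protein for a maltose-induced thermal shift. Only with binding demonstrated would I blame probe geometry and choose new sites.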